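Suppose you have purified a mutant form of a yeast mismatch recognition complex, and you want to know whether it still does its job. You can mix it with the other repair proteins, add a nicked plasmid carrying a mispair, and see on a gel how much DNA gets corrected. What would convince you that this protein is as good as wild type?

Most of us would pick a buffer that suits wild type and compare bands. But Msh2-Msh6-S1036P passes that test at 100 mM KCl. At 140 mM, its repair and its activation of the Mlh1-Pms1 endonuclease both suffer, while wild type carries on. We have only this one example, yet it shows that 40 mM can reverse a verdict. So add up all the KCl, protein stocks included, and compare mutant with wild type in repair and nicking at both concentrations. Say "proficient" only if everything matches, and name the conditions when you do.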